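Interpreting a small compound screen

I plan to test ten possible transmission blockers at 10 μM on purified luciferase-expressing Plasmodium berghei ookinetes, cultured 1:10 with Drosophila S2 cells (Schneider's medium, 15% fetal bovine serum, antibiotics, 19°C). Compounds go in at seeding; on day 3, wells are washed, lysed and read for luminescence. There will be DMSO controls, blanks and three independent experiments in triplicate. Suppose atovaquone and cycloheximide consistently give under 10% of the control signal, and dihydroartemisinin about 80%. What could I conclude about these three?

I first wonder whether the culture or readout could manufacture a tenfold drop. Luciferase turns over on a scale of hours to perhaps a day here, so day 3 light should mostly reflect parasites that are still making protein. Washing probably dilutes free compound a hundredfold or more, to roughly 0.1 μM or less, making direct enzyme inhibition unlikely. Cycloheximide at about 3 μg/mL will stop reporter synthesis and affect the S2 cells too, but a parasite that cannot translate cannot grow into an oocyst either. Atovaquone at 10 μM is thousands of times its usual blood-stage inhibitory concentration, leaving room for heavy serum binding, and mosquito stages depend on the respiration it blocks. Direct parasite inhibition is much the likeliest explanation for both.

Next I ask whether dihydroartemisinin disappears before it can act. Its half-life is a few hours in serum-containing medium at 37°C, but at 19°C in slightly acidic medium I'd roughly estimate half a day to a few days. Even the shorter figure leaves 2.5 μM after one day and 0.6 μM after two, while ookinetes are transforming, against blood-stage potency of a few nanomolar. Decay could hide a late effect, but hardly strong early sensitivity. Weak activity also makes sense in a stage with little haemoglobin digestion to activate the drug.

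I would conclude that atovaquone and cycloheximide strongly inhibit ookinete-to-early-oocyst development or survival in this culture, cutting the signal by over 90%, while a single 10 μM dose of dihydroartemisinin has little effect, about 20%. The signal does not distinguish killing from arrest, and cycloheximide is a nonselective positive control. Dihydroartemisinin could still affect gametocytes, which this assay bypasses, and blocking at achievable doses in mosquitoes would need a feeding experiment.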